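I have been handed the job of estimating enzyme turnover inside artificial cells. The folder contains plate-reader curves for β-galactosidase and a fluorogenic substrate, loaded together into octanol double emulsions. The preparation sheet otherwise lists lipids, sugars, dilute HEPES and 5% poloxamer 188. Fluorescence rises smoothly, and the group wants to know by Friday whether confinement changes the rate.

Spilled enzyme would also give smooth curves, so I need evidence of confinement. I see no glycerol listed, and 5% poloxamer can then break vesicles as the oil departs. Some labs escape this entirely, and nobody knows why, so I will check a small, membrane-labelled batch for trapped dye.

If it ruptures, I will try 0.1% w/v outside. If oil then clings under salt-free conditions, my options, drawn from just one setup, are confined flow around 1 mm/s, extra lipid or negative charge, or 2,000 × g for a minute. I will compare rates once the compartments hold.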